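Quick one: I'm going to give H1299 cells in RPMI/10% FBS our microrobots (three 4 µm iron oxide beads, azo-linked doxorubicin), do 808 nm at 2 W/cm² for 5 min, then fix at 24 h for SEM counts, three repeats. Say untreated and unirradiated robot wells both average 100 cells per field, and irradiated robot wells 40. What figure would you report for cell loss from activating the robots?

During the five-minute exposure, a cell away from any robot absorbs very little 808 nm light. Taking absorption by the medium as roughly 0.02 per cm gives at most about 3 °C of warming before heat losses, in a plate that is probably cooling outside the incubator. Light alone is therefore unlikely to remove anything like 60% of the cells, although a laser-only well would confirm that.

A cell beside the iron oxide experiences local heating and then doxorubicin released by cleavage of the azo linker. Both are consequences of activating the robots. Over the next day it may stop dividing, or die and detach, and loosely attached cells will wash away during SEM preparation. The count thus measures remaining adherent cells. Ordinary processing losses are shared by the controls, and the matching untreated and unirradiated counts show no appreciable effect from dormant robots.

The figure to report is (100 − 40)/100, or 60% fewer adherent cells at 24 h than in unirradiated robot wells, with the spread across the three repeats. This is the net effect of activation, including death, detachment and reduced proliferation, and it applies to fields within the illuminated area. Drug-free robots would be needed only to separate the contributions of heat and doxorubicin.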